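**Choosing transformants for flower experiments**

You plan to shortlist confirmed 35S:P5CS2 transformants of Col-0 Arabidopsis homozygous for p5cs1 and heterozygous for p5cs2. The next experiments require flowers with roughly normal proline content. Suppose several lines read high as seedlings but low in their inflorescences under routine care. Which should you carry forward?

**Diagnosis:** Low floral proline is expected in these plants, even with a constitutive promoter. Culling on that reading discards usable lines.

**Remedy:** Apply 100 mM NaCl twice weekly from first flowering until the experiment ends. Include identically treated wild type and untransformed mutants, so that salt's effects aren't assigned to the construct.

**What to expect:** Inflorescence proline returns to approximately that of unstressed wild type. Around half the pollen stays defective, with no evident worsening. Carry the low lines forward on this regime.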